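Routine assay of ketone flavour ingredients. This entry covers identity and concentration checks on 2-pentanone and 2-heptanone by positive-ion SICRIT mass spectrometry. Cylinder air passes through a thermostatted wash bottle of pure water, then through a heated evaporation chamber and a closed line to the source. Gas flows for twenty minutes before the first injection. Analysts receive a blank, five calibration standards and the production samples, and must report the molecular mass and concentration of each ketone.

Read the spectra as ordinary soft ionisation, and quantify each ketone from its protonated molecule.

Cylinder gas in a closed inlet causes trouble when it reaches the discharge with only a few ppm of water. A reagent at m/z 29, probably N₂H⁺, can then protonate ketones with about 320–350 kJ/mol to spare and leave almost nothing but fragments. In this assay all the air passes through water first. The proton donors are therefore H₃O⁺, which releases only about 120–150 kJ/mol, and its still gentler hydrates. The usual procedure applies.

1. Check the water level, bottle temperature and gas flow, and complete the twenty-minute wait. Steady conditions keep the response the same throughout the batch.
2. Run the blank. It establishes the background at the analyte masses and reveals carryover. Peaks at m/z 37 and 55 are the normal water clusters.
3. Inject the standards from lowest to highest, with no collision energy applied. Expect MH⁺ at 87 for 2-pentanone and 115 for 2-heptanone. Peaks at 105 and 133 are their hydrates and should not be reported as impurities.
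4. Subtract the blank and plot the MH⁺ response against concentration. Use only the linear range, because large amounts of analyte deplete the reagent ions.
5. Measure the samples with the same flows and voltages, so that the calibration remains valid. Dilute and repeat any that exceed the top standard.
6. Subtract one from the m/z of MH⁺ to obtain nominal molecular masses of 86 and 114. Mass alone does not distinguish isomers, so compare product-ion spectra with an authentic standard if that distinction is required.
7. Finish with a blank and a middle standard to detect carryover or drift. If both meet the laboratory's acceptance limits, report the concentrations from the calibration line.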